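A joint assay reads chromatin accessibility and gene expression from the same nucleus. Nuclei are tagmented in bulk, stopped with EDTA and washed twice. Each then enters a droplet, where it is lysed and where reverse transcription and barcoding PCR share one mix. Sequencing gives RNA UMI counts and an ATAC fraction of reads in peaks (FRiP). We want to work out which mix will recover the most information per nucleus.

Reverse transcription needs magnesium, so 4 mM MgCl₂ yields more RNA than 2 mM. But Tn5 needs magnesium too. Any enzyme surviving the washes can cut newly exposed DNA, while leftover adapters can prime stray amplification. Both would add off-peak reads, lowering FRiP.

It follows that we should keep 4 mM and neutralize both leftovers. Before encapsulation, add unamplifiable decoy duplex (1 µM final) and 3′-blocked, adapter-complementary oligonucleotide (0.5 µM final). This mechanism is largely inferred, so confirm at matched depth that FRiP approaches a 2 mM control while the RNA gain remains.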